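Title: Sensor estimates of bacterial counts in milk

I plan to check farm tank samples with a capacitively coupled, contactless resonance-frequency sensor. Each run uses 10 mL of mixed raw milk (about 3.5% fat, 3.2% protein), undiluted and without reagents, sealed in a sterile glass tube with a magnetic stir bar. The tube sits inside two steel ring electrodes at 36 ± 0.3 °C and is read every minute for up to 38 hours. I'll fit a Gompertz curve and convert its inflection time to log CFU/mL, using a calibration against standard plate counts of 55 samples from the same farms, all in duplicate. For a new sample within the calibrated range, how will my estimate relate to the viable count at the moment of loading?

The electrodes sense the electrical properties of the milk through the glass, chiefly its ionic conductivity. Growing bacteria convert lactose and other weakly charged nutrients into ions such as lactate, and acidification releases calcium and phosphate from casein micelles. The large change comes once the population is dense, so a smaller starting population takes longer to produce it.

Fat globules and protein aggregates could also move the frequency, since they displace conducting liquid and can redistribute. To mislead, they would have to create a sigmoid comparable to the bacterial one, or shift its midpoint by around a doubling time or more. Fat occupies only about 4% of the volume, stirring limits creaming, and warming and fat melting finish early. Without bacterial growth, the expected trace is an initial settling followed by slight drift, with no comparable inflection. Acid curdling comes later, but is itself a consequence of growth and also occurs in the calibration samples. Stable differences in composition mainly shift the baseline, which matters little to a timing measurement.

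A more real limitation is that organisms differ in lag, growth rate and ion production at 36 °C. With a doubling time of roughly 30 minutes, a tenfold difference in starting count corresponds to about 100 minutes, so an extra hour of lag would lower the estimate by roughly 0.6 log. Calibration on the same farms absorbs the average behaviour and reveals the scatter, although unusually cold-adapted flora or antibiotic residues could make an individual sample read low.

The estimate should therefore track the viable plate count at loading, with earlier inflection meaning a higher count and little systematic bias within the calibrated range. Growth during incubation is already accounted for by the calibration. Errors of a few tenths of a log unit are a rough expectation, with the calibration's prediction interval supplying the actual figure.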